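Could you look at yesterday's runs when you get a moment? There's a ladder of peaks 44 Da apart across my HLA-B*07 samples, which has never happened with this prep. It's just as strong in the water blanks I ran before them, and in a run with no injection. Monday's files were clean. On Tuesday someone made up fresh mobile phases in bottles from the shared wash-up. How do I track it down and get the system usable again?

Tuesday's mobile phases are the likely source, probably through detergent left in the bottles. I can't see the files here, but a 44.026 Da spacing indicates PEG or a related surfactant, and its presence without an injection points away from your prep and vials.

- Stop running samples, and remove the column and trap so that you don't flush more onto them.
- Make fresh phases from unopened LC-MS solvents and fresh acid, in new or dedicated bottles that have never seen detergent. Replace any wash and loading solvents made on Tuesday.
- Replace the inlet filters, purge, and flush to waste with 50% isopropanol for a few hours, followed by the new phases.
- Fit a new trap, wash the column with several high-organic cycles, and compare a no-injection run with Monday's files.

To confirm the source, infuse old and new solvents using a clean syringe. Alternatively, triple the equilibration time before a blank, as a larger ladder implicates solvent A or its lines.

If the ladder persists, replace the column and emitter. Clean the ion transfer tube if it remains with clean solvent infused directly.

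Resume when blanks and a standard digest look like Monday's, then reinject any remaining B*07 material, because suppression will have cost identifications. Label the new bottles to keep them out of the wash-up.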